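An antibody fragment fitted with a cell-penetrating peptide can stick to cells that nominally lack its receptor. Excess unlabelled fragment, added to displace only receptor binding, removes some of this too, possibly by competing for nonspecific contacts. Count everything displaced and the receptor looks too important.

In irradiated leukemia cells, the antioxidant N-acetylcysteine seems to cancel protection by the signalling compound 8-CPT-cAMP, implying that protection needs reactive oxygen. Yet the pair kills without radiation, possibly through disturbed calcium signalling. These cases share an accounting error: a blocker's extra effect is booked as its intended one.

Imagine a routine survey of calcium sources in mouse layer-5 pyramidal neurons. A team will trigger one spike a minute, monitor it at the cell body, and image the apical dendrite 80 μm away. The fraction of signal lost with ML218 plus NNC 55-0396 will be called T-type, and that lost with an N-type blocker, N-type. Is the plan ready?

Each fraction rests on one subtraction, which will sweep up whatever else the drug alters. Where the other assays had background sticking and extra deaths, this one has a changeable dendritic spike. The T-type drugs can reduce its height, so other channels' lost influx would probably be labelled T-type. N-type block can broaden it by withdrawing activation of BK potassium channels, raising calcium and hiding a real source.

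The plan needs a local voltage measurement for each blocker, particularly since published results conflict. A steady spike at the cell body is no guarantee. Image dendritic voltage at 20 kHz in eight to ten cells. Where the spike shrinks, report both reductions without assigning a share. Where it widens early or calcium climbs, repeat with BK already blocked by 1 μM iberiotoxin.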